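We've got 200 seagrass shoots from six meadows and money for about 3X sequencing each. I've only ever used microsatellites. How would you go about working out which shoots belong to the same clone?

I'd sequence all 200 at 3X and compare shoots using genotype likelihoods. At that depth, ordinary genotype calls miss many heterozygotes and make clonemates look different, but evidence pooled across thousands of SNPs separates clones well.

1. Extract DNA from young basal leaf tissue, cleaned of epiphytes. Run about 12 shoots twice, from separate extractions and covering all six meadows, to show what identical genotypes look like in your data.

2. Map reads to your species' reference, or a close relative's, with BWA-MEM and remove duplicates. Top up or set aside samples below about 1X.

3. Estimate genotype likelihoods in ANGSD. Start with mapping quality 30, base quality 20, a SNP p-value of 1e-6, minor allele frequency of 0.05 and data in 70% of shoots. Exclude organelles, repeats and sites above twice the median total depth.

4. Run NgsRelate and plot KING kinship against R0, which reflects opposite homozygotes. Neither needs allele frequencies, which large clones distort. In a diploid, clonemates approach a kinship of 0.5 with R0 near zero, while full siblings and parent-offspring pairs have kinship around 0.25.

5. Put your cutoff in the gap below the replicate pairs, and group shoots above it using igraph in R. Check that all members of each group match one another, since a contaminated sample can link two clones. Unusually high heterozygosity often gives it away.

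6. Report clonal richness as you would with microsatellites, and keep one shoot per clone for population structure.

If there's no clear gap, selfing or inbreeding is the likeliest reason. Sequence a few ambiguous pairs to 15–20X, where true clonemates will share nearly all their heterozygous sites. Background error may also vary by genotype, so if a whole group narrowly misses the cutoff, rerun two of its shoots as new 3X libraries and see whether they match themselves any better than they match each other.

Without a usable reference, I'd spend the money on ddRAD at about 20X per locus. If you only need clone counts, ten or so highly variable microsatellites remain a good, cheaper choice. Before committing to 3X, pilot about 20 libraries, because microbial DNA can take a sizeable share of your reads.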